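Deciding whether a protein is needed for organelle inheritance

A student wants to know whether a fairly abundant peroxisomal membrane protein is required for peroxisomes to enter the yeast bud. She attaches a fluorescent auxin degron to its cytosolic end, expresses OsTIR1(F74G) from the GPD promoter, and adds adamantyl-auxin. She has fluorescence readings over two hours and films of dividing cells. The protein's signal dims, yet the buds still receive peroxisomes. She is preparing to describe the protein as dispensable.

That conclusion requires near-complete removal, which the very strong GPD promoter does not guarantee. Excess receptor can leave more target behind and increase degradation before treatment. She should rebuild with the moderate ADH1 promoter, which can remove about 90% in 30 minutes and over 95% in 60. Because the penalty is documented for few targets, she should compare both strains using (F(t) − B)/(F(0) − B), where F is fluorescence and B is untagged background. She should then score inheritance in the better-depleted strain, since residual protein may sustain transport.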